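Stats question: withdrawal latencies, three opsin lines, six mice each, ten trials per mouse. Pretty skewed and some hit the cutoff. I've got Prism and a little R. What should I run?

I'd run a mixed-effects Cox model in R. It copes with the skew, treats cutoff trials as "hadn't withdrawn yet" (censored), and accounts for repeated trials from the same mouse.

Make one row per trial, with line and mouse as factors and a unique ID for each animal. Set withdrew to 1 for a response, or to 0 with the cutoff time as the latency. Then run:

library(coxme)

fit <- coxme(Surv(latency, withdrew) ~ line + trial + (1 | mouse), data = d)

emmeans::emmeans(fit, pairwise ~ line, type = "response")

This gives Tukey-adjusted comparisons as hazard ratios, where a value above 1 means the first line withdraws sooner. The trial term allows for sensitization or habituation. Report confidence intervals, and treat borderline p values cautiously with only 18 mice.

If you'd rather stay in Prism, take each mouse's median, keeping cutoff trials at the cutoff value, and run Kruskal-Wallis with Dunn's comparisons. That is less powerful but defensible, provided most mice withdraw on more than half their trials. If cutoffs dominate, or the lines' Kaplan-Meier curves clearly cross, compare each mouse's fraction of trials with a withdrawal instead.

Either way, your n is six per line, so don't enter the 60 trials as independent values. Plot one dot per mouse and give the percentage of cutoff trials for each line.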